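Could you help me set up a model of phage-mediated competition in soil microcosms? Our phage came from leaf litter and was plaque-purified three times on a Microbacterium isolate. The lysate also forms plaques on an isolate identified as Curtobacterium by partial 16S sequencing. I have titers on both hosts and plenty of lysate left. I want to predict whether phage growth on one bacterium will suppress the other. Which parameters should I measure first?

First establish that one phage infects both hosts, because your prediction depends on it. Three purifications can leave two unrelated phages in a stock. If each infects only one of your bacteria, you would see plaques on both lawns, yet the link you want to model would not exist. How often such mixtures persist is poorly known, so test yours.

1. Sequence the lysate you titered and assemble it de novo. Inspect every well-covered contig, check reads across suspicious regions for misassembly, and look for mixed bases, since close relatives can collapse into one sequence.

2. Measure capsids and tails on many intact particles by electron microscopy. Look for size groups before taking means. Measure whole tails, because contracted sheaths can make one phage resemble two.

3. If you find two genomes and two particle types, locate each tape measure gene. Pair them so that tail length A / tail length B approximates gene length A / gene length B. This is provisional, as measured tails can differ even between near-identical phages. It requires a difference well beyond your scatter and cannot resolve similar tails or tailless phages.

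4. Pick several plaques from each host and identify them by genome-specific PCR. Include uninfected lawn, which controls for signal from the bacteria, including their prophages. This directly tests the link in your model.

5. If the stock is mixed, try separating its members on different hosts, then verify and retest each. Revisit any assumption that infection is strictly lytic, because a lytic companion could conceal lysogeny.

6. Confirm both host identities, since a partial 16S sequence can match several genera.

One genome, one particle type and matching plaques on both hosts would justify a shared-phage model, although rare contaminants can escape detection. You can then measure adsorption rate, latent period and burst size on each host. Meanwhile, describe your titers as those of a lysate of unconfirmed purity.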